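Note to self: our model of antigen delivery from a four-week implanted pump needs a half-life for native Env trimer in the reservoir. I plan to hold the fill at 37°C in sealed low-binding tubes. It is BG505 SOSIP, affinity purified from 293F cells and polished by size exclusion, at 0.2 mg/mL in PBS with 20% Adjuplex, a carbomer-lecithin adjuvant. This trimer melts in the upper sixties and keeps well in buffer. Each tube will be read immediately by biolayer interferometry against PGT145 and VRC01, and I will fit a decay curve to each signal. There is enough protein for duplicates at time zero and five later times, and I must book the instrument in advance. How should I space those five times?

The four-week pump and the high melting temperature make roughly weekly sampling look natural. But that stability describes trimer in buffer, and this reservoir contains 20% Adjuplex. The spacing has to suit the mixture, whose decay rate is unknown.

Several possible losses seem minor. Sealed tubes limit evaporation, low-binding plastic should remove little at 0.2 mg/mL, and size-polished protein should carry little protease or aggregate. Immediate reading avoids storage artefacts. Viscosity may slow binding at the sensor, but a constant effect would mostly alter the signal's scale.

The adjuvant's chemistry is harder to dismiss. Carbomer is a dense polyanion, and the trimer apex recognised by PGT145 is positively charged. Lecithin adds a surface on which protein can adsorb and rearrange. Together they could mask or open the apex at 37°C, far below the melting temperature, and plausibly within hours or days. VRC01 does not need a closed trimer, so its signal could persist while PGT145 binding disappears. That makes PGT145 the curve to design around, although its loss alone cannot distinguish masking from opening.

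If that half-life were six hours, a first reading at day three or seven would already be at baseline, and every later tube would add almost nothing. If it were several weeks, early readings would be flat, but days seven and twenty-eight would still give a rough estimate. Spacing the times geometrically therefore sacrifices some precision for slow decay while protecting against having no usable curve.

I would book 2 hours, 8 hours, 2 days, 7 days and 28 days, with time zero read straight after mixing. As the one check, save a little of the time-zero protein before adding adjuvant and read it at matched concentration, so that an immediate loss cannot pass for the starting value. Rapid decay is only a reasoned risk, perhaps an even bet, but I am confident that this schedule makes good use of five times.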